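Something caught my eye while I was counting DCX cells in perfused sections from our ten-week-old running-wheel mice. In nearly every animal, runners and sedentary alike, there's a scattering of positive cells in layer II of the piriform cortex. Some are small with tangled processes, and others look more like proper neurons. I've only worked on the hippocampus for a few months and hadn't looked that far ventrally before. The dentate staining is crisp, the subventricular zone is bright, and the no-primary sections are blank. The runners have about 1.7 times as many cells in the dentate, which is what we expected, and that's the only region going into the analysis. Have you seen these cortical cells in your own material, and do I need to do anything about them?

Those cells are normal, and you don't need to do anything about them. Layer II of the piriform cortex holds a well-described population of DCX-positive immature neurons, and ten-week-old mice should have plenty. I don't have material of my own, but your description matches the published one closely.

The two shapes are recognized stages. The small ones are usually called tangled cells, and the larger ones with more developed dendrites are called complex cells. They are born before birth, stay immature for months and gradually mature into excitatory neurons, so their numbers fall with age. DCX there therefore isn't evidence of adult neurogenesis.

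With crisp dentate staining, a bright subventricular zone and blank no-primary sections, you have no reason to suspect the antibody or run extra controls. Carry on with the dentate counts as planned, since your 1.7-fold increase is typical for running.

A few things may be useful later:

- The piriform cells make a handy internal positive control. If a section has an unexpectedly empty dentate but good piriform labeling, the stain itself worked.
- If they show in a figure, one line in the legend identifying them as the known layer II immature neurons is enough. Searching for "cortical immature neurons" or "dormant precursors" will find the literature.
- If you ever give BrdU or EdU to adults, expect these cells to be essentially unlabeled, even though they also express PSA-NCAM like young dentate neurons.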